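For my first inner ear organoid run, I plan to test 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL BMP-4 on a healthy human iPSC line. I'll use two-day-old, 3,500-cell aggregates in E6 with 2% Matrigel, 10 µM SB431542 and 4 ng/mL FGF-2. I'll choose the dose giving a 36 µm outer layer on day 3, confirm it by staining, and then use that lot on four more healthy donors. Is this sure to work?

No, but it is the right plan. Raising day 0 BMP-4 thins the outer epithelium, and about 36 µm, with some 6 µm of leeway, is a workable sign of otic induction under your conditions. A given lot also works at one dose in a range of healthy lines. However, laboratories do not all see the same thing, so neither point is guaranteed for your cells.

What matters most is keeping all seven groups, including those that miss the target. Measure on day 3 itself, averaging three spots on each of about ten aggregates per group. On day 21, count aggregates whose vesicles stain for CDH1, TFAP2A and SOX10. If the winning group had a 45 µm layer, for example, trust the stain.

Start the other four donors at that dose and stain them too, titrating any that do poorly. Repeat the series whenever you replace the lot, since shifts of up to sixteenfold are reported, for reasons still unresolved. Go ahead, and let the day 21 counts make the final choice.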